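A block that looks complete in one test can leave enough activity to dominate another. Cells carrying disabled ORAI calcium channels, for example, can show no calcium entry in the standard assay yet continue to produce calcium spikes. An undetected trickle probably sustains them. Anyone who takes the block on trust will wrongly decide that the spikes owe nothing to those channels.

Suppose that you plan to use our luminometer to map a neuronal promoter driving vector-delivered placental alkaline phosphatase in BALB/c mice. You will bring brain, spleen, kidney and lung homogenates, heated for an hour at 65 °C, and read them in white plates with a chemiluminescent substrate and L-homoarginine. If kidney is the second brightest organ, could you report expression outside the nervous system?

You too would be trusting a block without testing it in the setting that matters. Heat and inhibitor stand where the channel mutation stood, native phosphatase is the trickle, and light output is the spiking. Deciding that the light owes nothing to mouse enzymes would overstate renal expression and could discredit a good promoter.

With the fluorescent substrate 4-methylumbelliferyl phosphate, C57BL/6 kidney can give high endogenous readings despite both treatments. Your strain and substrate differ, so we suspect the same background but cannot tell you its size.

Please bring the same organs from several vehicle-treated BALB/c mice, prepared alongside your samples. Buffer wells and a dim spleen cannot reveal kidney background. Run placental phosphatase standards, normalize to protein, and calculate each organ's excess over vehicle with a confidence interval. Keep part of each kidney for histochemical staining with a known positive tissue, or for reporter mRNA. Report renal expression only when treated kidneys exceed vehicle and one of these independent readouts agrees.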